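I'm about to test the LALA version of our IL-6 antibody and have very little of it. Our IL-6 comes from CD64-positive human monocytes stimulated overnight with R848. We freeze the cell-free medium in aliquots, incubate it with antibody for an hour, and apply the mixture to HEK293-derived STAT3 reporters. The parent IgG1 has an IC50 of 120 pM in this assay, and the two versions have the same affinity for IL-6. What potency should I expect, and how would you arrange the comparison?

A hasty forecast of 1.2 nM for LALA would be about ten times too high, and could lead you to accept a damaged preparation as normal. A loss of that size is a concern when living producers secrete cytokine beside the responding cells. Antibody then has to intercept a continuing local supply, and wild-type IgG1 appears to compensate by holding on to the producers' CD64.

Your medium is cell-free. The monocytes are gone before antibody is added, and both versions have an hour to bind a fixed amount of IL-6. HEK293 cells offer no CD64 either. Expect about 120 pM for both, and run an ordinary neutralization comparison.

1. Thaw a single batch of medium for both antibodies. Use the dilution that gave your parent value, confirming that it produces a strong signal below reporter saturation.
2. Prepare ten threefold dilutions of each antibody, starting at a final concentration of 12 nM. This reaches about 0.6 pM and brackets the expected midpoint without wasting material.
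3. Put both series on the same plate in duplicate. Include conditioned medium without antibody, unstimulated monocyte medium, an isotype control, and fresh medium with R848 to check for effects of carryover.
4. Incubate for your usual hour, transfer to the reporters, and read at your established time.
5. Fit a four-parameter curve to each series, and check that both plateaus are defined and the slopes are similar.
6. Repeat on three separate days, average the log IC50s, and convert back. Report the LALA-to-parent ratio with its confidence interval, without applying any correction.

A ratio near one, within your normal assay variation, means that the variant retains its neutralizing activity. If LALA comes out several times weaker, check its concentration, aggregation and storage history, because losing CD64 binding should cost it nothing in these wells.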